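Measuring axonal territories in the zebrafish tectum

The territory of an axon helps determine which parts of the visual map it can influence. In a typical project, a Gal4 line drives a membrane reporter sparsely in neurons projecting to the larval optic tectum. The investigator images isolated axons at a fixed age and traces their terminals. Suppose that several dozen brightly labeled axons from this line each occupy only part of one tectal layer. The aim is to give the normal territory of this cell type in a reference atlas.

The usual approach is to average the tracings and trust the result once it recurs in enough larvae. Its flaw is that all those larvae carry the same driver, which may alter the cells it labels. More larvae would reproduce the error. Brightness argues against overlooked branches, but it cannot show that an axon grew normally, and the line's full expression pattern has the same weakness.

The decisive evidence must therefore come from outside the line.

1. Calculate coverage as arbor width divided by layer width, and locate the edges against a neuropil counterstain. Variable endpoints that ignore anatomical boundaries are suspicious, although consistent ones do not prove normality.
2. Measure known cell types labeled by the same line, including those in larvae set aside for having several labeled cells. Compare them with the same types in other lines. Shortening of several types in only this line implicates it.
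3. Label the target with an independent driver, keeping the reporter, age and protocol constant. Recognize it by its soma, tract and other arbors, since selecting by territory would assume the answer. An electron microscopy reconstruction from another genotype also serves.
4. Accept partial coverage if that source reproduces it, and use the full extent if it shows a full arbor. Without confirmation, report the value as specific to the line and possibly too low, and run any model with both partial and full coverage.
5. State the number of lines beside the number of cells. Call unusual forms from one line putative, and never define a type by a short arbor alone.

Many axons are normally restricted, and confirmed shapes need no correction. The evidence for truncation is qualitative and comes from one fly line, with toxicity an untested explanation. Steps 2 and 3 show whether it matters in a given fish line.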